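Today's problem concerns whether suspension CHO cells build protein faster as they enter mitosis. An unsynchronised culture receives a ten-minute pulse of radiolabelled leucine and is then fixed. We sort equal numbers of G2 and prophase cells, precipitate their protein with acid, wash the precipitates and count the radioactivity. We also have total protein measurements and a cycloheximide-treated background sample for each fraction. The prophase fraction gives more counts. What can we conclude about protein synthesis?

Whenever you hear that growth accelerates in early mitosis, ask what the instrument detected. Cells swell at this stage. If you weigh a whole living cell, solutes that arrive with the water can add to its mass and pass for biosynthesis. In that kind of experiment, you would weigh again with swelling inhibited and make sure that the inhibitor had left translation alone.

Now look at what went into our counter. It was washed, acid-precipitated protein. The water, ions and free leucine went out with the washes, and a sodium ion would give no counts anyway. Nothing in this signal comes from weighing the contents of a swollen cell, so we need no swelling inhibitor to interpret it.

We therefore do the ordinary calculation. Subtract the cycloheximide background from each fraction, divide by its total protein, and divide the prophase value by the G2 value. Repeat with independent cultures to get an uncertainty. With the usual assumption of comparable precursor labelling, a ratio reliably above one means faster protein synthesis in prophase.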